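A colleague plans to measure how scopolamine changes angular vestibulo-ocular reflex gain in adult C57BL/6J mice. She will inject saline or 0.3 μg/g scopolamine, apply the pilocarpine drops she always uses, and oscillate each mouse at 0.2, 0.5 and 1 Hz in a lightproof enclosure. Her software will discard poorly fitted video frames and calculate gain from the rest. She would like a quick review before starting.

A gain calculated this way could rest on scraps of recording in the treated mice and complete traces in the controls. Scopolamine really does lower gain, by about half at these frequencies, so a low value would look convincing even if tracking were poor. Pilocarpine alone seems unable to hold the pupil small in darkness after scopolamine, though that rests on anecdote.

She should add brimonidine 0.2%/timolol 0.5% drops, which make tracking possible at her dose, and give them to the saline mice too. Treating only the difficult eyes would introduce a second difference between groups.

She must work out the schedule herself. In a few scopolamine mice, she should try her normal pilocarpine plus the least brimonidine/timolol that covers the eye, recording pupil diameter, lost frames, alertness and temperature throughout. Another day, she should try pilocarpine alone. Because the drops might affect gain, a few saline mice should also get both regimens on separate days in balanced order.

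If the combination depresses control gain, alertness or temperature, she should adjust and repeat. Otherwise, I recommend it for every mouse, unless pilocarpine alone tracks well throughout her pilot.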